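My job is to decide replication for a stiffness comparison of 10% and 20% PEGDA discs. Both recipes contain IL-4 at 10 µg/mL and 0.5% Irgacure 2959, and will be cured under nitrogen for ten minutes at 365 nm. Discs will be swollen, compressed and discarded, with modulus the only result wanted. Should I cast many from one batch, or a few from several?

Oxygen inhibition would be the obvious source of scatter, but the nitrogen takes care of that.

I do notice a trace protein sitting through a polymerisation. Radicals probably damage or anchor a limited amount of protein, and at this loading that can be almost everything. In a release experiment I would expect under 2% back, and would soak the cytokine into washed blank gels instead.

For that loss to mislead me, though, my readout must depend on the protein. Modulus comes from the network, and even the weaker recipe has 100 mg/mL of polymer, ten thousand times the mass of IL-4. Intact or ruined, the cytokine cannot change which recipe is stiffer.

I'll mix and cure as written. I'll start with four independent batches per recipe and three discs per batch, swell them to equilibrium, and compare batch means.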